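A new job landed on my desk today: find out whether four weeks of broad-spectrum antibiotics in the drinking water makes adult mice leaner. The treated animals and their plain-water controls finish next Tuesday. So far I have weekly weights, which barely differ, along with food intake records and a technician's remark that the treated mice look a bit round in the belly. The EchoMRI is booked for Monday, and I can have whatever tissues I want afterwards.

Normally I would compare grams of fat straight from the scanner, but that assumes it handles gut contents equally well in both arms. Antibiotics enlarge the caecum, which may explain those bellies. In germ-free mice, the instrument seems to assign a swollen caecum's contents sometimes to water and sometimes to fat. A lean mouse carries only a few grams of fat, so a similar error here could mask a real loss.

Could I correct for it? The error differs too much between animals for a standard deduction, and using caecum-free body weight only changes the denominator. Scanning the carcass after cutting out the caecum is no better, because that can push fat readings up in ordinary mice. I need weighed fat pads as my primary outcome.

On Monday I will still scan the live mice, because lean mass is affected modestly and fairly evenly, and remains useful as a covariate.

On Tuesday I will weigh each mouse at the cull, remove the caecum with its contents and weigh that too. Only then will I pass the coded carcass to a second dissector, since one glimpse of the caecum would give away the treatment. She will collect and weigh interscapular brown, inguinal white and visceral white fat, using landmarks we agree beforehand.

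For each pad, in grams, I will fit pad mass = intercept + treatment effect + slope × live lean mass. Total body weight would be a poor covariate because it includes the extra gut contents. I will describe the pads as an index of adiposity, since they leave some fat uncounted.

The scanning problem is not established for antibiotic treatment, so I should check it by plotting scanned fat against total pad mass for each arm. Higher or noisier readings in treated mice at a given pad mass would point to interference.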